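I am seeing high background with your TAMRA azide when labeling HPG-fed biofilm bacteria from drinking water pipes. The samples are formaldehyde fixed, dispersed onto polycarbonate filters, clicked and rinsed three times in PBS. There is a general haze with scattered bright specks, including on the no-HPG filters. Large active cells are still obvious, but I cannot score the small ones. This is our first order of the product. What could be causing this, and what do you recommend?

The likeliest cause is unreacted TAMRA azide, which sticks to biofilm matrix and filters and is poorly removed by PBS. The specks are probably dye aggregates.

After clicking, rinse in PBS, then wash in 50% ethanol three times for five minutes. Dissolve the stock fully in DMSO, spin it at top speed for five minutes and use the supernatant. Try 1, 2 and 5 µM dye, with copper premixed with THPTA and fresh ascorbate to limit precipitates.

Pipe deposits can also fluoresce, so compare an undyed sample with a clicked, cell-free filter. A bright blank implicates the dye, while a bright undyed sample calls for separating cells from deposits before filtering.

If haze persists, switch to a sulfonated dye azide. Scoring only DAPI-positive objects will also help exclude specks.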